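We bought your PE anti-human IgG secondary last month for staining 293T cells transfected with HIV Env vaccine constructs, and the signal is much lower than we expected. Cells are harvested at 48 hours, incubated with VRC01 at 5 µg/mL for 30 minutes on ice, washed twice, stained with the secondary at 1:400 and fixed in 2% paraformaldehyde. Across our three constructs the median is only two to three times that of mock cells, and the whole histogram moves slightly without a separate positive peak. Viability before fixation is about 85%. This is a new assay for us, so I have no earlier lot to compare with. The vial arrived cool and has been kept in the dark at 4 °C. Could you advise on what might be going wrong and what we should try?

My best bet is low transfection efficiency or low surface Env, since a small shift without a positive peak is common with poorly expressed constructs.

To separate expression from detection, stain compensation beads that capture human IgG with VRC01, then our secondary. Bright beads show that the secondary works. If they are dim, try another human IgG and contact us with the lot number.

Next, cotransfect GFP, gate on live GFP-positive cells and include an Env known to stain brightly with VRC01. Few green cells means transfection needs optimizing. If only your constructs are dim, stain with 2G12 and PGT121, since glycan shielding can leave some well-expressed Envs barely stained by VRC01. If either is bright, use it to measure expression. Also check that the constructs have a membrane anchor and an intact CD4 binding site. Truncating the cytoplasmic tail usually raises surface levels.

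Also titrate the secondary from 1:50 to 1:400, and harvest with EDTA, because trypsin can damage Env.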